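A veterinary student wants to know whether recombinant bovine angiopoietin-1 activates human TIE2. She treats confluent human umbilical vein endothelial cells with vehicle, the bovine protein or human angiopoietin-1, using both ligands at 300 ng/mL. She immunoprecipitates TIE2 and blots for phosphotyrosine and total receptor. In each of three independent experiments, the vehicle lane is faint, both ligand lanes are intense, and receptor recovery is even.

**1. When can this assay give the wrong answer about a ligand from another species?**

Trouble arises when a weak or poorly oligomerized ligand activates only a little TIE2 at cell-cell junctions. Lysis mixes that pool with all the remaining receptor, so the lane can resemble vehicle. Before calling such a ligand inactive, one would stain confluent cells and compare the junctional ratio of phospho-TIE2 to total TIE2 with that of vehicle.

**2. Does that concern apply to her lanes?**

It does not, because the bovine protein gives an intense band, just as the positive control does. Averaging over the whole cell can conceal a local response, but it cannot create a large one. Even recovery also rules out extra receptor as the explanation.

**3. How should she finish the analysis?**

She should use ordinary densitometry on unsaturated exposures. She subtracts background, divides phosphotyrosine by total TIE2 in each lane, and compares with vehicle, counting each experiment as one replicate. She can report that this preparation activates human TIE2 at the tested dose. No microscopy is needed.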